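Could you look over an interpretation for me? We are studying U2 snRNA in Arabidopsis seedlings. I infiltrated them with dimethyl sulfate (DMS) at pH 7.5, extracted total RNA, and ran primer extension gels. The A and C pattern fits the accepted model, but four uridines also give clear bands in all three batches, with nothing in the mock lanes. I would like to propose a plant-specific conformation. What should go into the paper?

Your unexpected bands are uridines in a spliceosomal RNA made in living tissue, and U2 is rich in pseudouridine. That base reads as U but seems more susceptible to DMS, so it could explain your bands without a new conformation. Not every lab sees this relationship, so check it in your seedlings.

Show all four bands in the figure, model with A and C alone, and compare the positions with known modifications.

Next, react roughly 30 micrograms of RNA from untreated seedlings with 0.17 M CMCT, a carbodiimide, in denaturing urea-bicine-EDTA near pH 9 (10 minutes, 37 °C). After precipitation, use 50 mM sodium carbonate with 2 mM EDTA, pH 10.4 (four hours, 37 °C), to release the adducts from ordinary G and U. Extend your primer on this and on a control processed without CMCT.

Report bands with matching CMCT-dependent stops as probable accessible pseudouridines. Clearly negative sites may reflect unusual surroundings, but a plant-specific fold would still need independent evidence.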